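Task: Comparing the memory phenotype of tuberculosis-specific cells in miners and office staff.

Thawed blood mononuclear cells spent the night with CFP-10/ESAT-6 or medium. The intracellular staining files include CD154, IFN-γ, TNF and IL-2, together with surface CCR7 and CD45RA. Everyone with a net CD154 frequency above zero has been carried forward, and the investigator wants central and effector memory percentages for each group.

Reselect responders by cytokine expression before phenotyping anyone. Overnight CD154 can stay positive after subtraction in unsensitised people, and memory percentages are not background-corrected, so you could be describing irrelevant cells. Gate CD4 cells making any of the three cytokines. Keep donors who reach threefold background and pass a one-sided Fisher's exact test on stimulated versus medium counts, with Benjamini–Hochberg adjusted p ≤ 0.01. Phenotype only their cytokine-positive cells. Reports on CD154 are few and conflicting, so verify your selection against local interferon-gamma release assay positives and negatives.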